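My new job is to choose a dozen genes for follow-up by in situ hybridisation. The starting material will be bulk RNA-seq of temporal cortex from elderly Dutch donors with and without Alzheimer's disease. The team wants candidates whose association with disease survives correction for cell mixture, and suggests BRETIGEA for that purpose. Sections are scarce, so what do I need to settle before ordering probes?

My shortlist will inherit whatever is wrong with the covariates. The easy route is to take all six scores and tell the team that every candidate is independent of composition. For oligodendrocyte progenitors (OPCs), I couldn't back that up. In cortex like ours, their markers correlate at about 0.1, when the other lists manage about 0.4–0.8. The program will hand me an OPC column regardless.

OPC estimates also change with the markers used. That is known for the digital sorting algorithm with fewer markers for OPCs than for other types. The imbalance might contribute, so I'll give every type the same number when I look at our data.

My working model will therefore contain neurons, astrocytes, oligodendrocytes, microglia and endothelial cells. Before seeing any gene rankings, I'll decide whether OPCs can join them:

1. I'll normalise and log-transform the counts, then find the median Pearson correlation over all pairs of each type's top 100 markers.
2. I'll do likewise for random genes at matching expression levels, to get a baseline.
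3. I'll rerun the composition estimate 100 times, sampling 25 of the top 250 markers per type, and correlate the reruns.
4. I'll admit OPCs only if their markers get to roughly 0.4, well over baseline, and their reruns agree as well as the others do.
5. I'll fit diagnosis with the accepted scores and our usual donor and technical covariates, control the false discovery rate, and rank the surviving genes.

I can't promise the team a better hit rate, since leaving OPCs out hasn't been tested against keeping them. I can tell them exactly what was adjusted for, including that a real shift in OPC numbers could still lie behind a candidate. Unless OPCs meet both conditions, I'll order probes from the five-type ranking.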